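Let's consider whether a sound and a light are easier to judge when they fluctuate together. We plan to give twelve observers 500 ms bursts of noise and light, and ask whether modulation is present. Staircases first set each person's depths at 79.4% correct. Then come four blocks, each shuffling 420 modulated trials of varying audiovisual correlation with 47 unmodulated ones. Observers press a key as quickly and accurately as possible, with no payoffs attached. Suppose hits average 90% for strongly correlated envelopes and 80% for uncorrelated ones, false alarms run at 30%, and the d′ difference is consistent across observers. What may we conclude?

In a yes/no task, the hit rate depends on both sensitivity and willingness to say "present", and we use the unmodulated trials to separate the two. With modulation on about 90% of trials and no cost for errors, we might wonder whether observers simply press "present" whatever they perceive. If they did, hits and false alarms would be about equal, and both would be high. Instead, observers correctly reject 70% of unmodulated trials, and with 188 of those per person, that rate is reasonably well measured. Their answers clearly depend on the stimulus.

The rates give us a d′ of about 1.81 for strongly correlated envelopes and 1.37 for uncorrelated ones. Observers do lean towards "present", but the trial types are shuffled together, so they cannot adopt a different criterion for each in advance. Any general inclination to say yes applies to both conditions, and the shared false-alarm term cancels when we subtract one d′ from the other. Occasional automatic presses would, if anything, shrink the difference.

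We may conclude that near-threshold modulation is easier to detect when the sound and light fluctuate together than when they fluctuate independently. The advantage is about 0.44 in d′, or ten percentage points in hits, and its consistency across the twelve observers supports a real gain in sensitivity from audiovisual correlation.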